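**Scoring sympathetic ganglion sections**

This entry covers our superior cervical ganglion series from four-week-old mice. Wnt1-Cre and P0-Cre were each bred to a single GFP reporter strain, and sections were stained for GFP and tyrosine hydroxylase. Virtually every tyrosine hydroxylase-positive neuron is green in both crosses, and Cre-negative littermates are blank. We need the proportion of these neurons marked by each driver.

Virtually all the neurons are labelled, so there is no missing class to explain.

1. Confirm this across sections, since reporter performance is mixed between labs. CAG-CAT-EGFP can label neighbours but miss postnatal olfactory neurons with either driver, whereas P0-Cre with ROSA26-lacZ detects some.
2. Keep the existing crosses. A second reporter, with proof of recombination when Cre acts and expression in those cells at harvest, is needed for interpreting negatives.
3. Report double-positive neurons over all tyrosine hydroxylase-positive neurons per animal, because this reporter evidently works here.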